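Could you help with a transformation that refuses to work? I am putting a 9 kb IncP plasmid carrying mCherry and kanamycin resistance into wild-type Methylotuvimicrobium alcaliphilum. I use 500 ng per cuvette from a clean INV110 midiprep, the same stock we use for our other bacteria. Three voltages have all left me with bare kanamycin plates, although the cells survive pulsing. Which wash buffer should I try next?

Remake the plasmid in TOP10 or DH10B before changing buffers. These hosts provide Dam and Dcm methylation, and INV110 provides neither. Unmethylated DNA helps in many bacteria, but it can abolish transformation in yours, perhaps by leaving sites open to cutting. BL21 is no substitute because it lacks Dcm. Support for this advice is limited, so include an equal mass of your old stock as a check.

In that run, also pulse a known replicating vector from the new host and a no-DNA blank. If only the known vector yields colonies, examine your mCherry construct and its preparation.

Once colonies appear, stay with that DNA source and compare buffers, voltages and antibiotic-free recovery times, starting around overnight. Use about three repeats, calculate colonies / (micrograms of DNA × fraction plated), and confirm by PCR.

If IncP yields remain poor, consider cells cured of the native plasmid. It seems to hinder these vectors even during conjugation, so mating alone may not rescue you. You would need to test whether curing also helps electroporation.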